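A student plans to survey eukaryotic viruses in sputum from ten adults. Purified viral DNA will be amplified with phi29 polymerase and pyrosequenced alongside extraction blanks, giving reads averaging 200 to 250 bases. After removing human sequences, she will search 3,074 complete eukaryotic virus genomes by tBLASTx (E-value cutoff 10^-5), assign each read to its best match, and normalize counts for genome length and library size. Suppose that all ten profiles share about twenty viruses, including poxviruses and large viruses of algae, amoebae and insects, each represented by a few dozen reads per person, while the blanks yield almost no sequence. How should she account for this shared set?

tBLASTx detects protein similarity, and a database containing only eukaryotic viruses forces every hit onto one of them. Poxviruses and other large DNA viruses carry polymerases, helicases, ribonucleotide reductases and repetitive proteins with relatives in bacteria and phages. Reads from ordinary airway phages and residual bacteria will therefore hit the same large genomes in everyone. Clean blanks and length normalization cannot correct this.

She should treat the shared set as probable misassignment, with no core virome established. She should mask low-complexity sequence, search again with bacteria, phages and eukaryotes included, and inspect coverage. A virus is credible only if reads match closely across its genome, including distinctive genes, ideally with PCR confirmation.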